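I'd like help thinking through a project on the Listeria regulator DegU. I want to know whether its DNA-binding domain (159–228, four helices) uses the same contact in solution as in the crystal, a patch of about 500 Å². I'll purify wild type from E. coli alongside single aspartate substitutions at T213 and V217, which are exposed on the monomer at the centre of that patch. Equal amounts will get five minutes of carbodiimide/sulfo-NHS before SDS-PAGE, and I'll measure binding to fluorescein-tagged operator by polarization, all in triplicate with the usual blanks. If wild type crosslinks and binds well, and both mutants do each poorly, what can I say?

Let's start with what else could spoil both readouts, the obvious candidate being misfolding. A small helical domain might be stable by roughly 3–5 kcal/mol, and putting aspartate at an exposed helical position typically costs about 0.5–1. That leaves us with around 97% or more folded protein. To lose most of the signal through unfolding, we would need to spend nearly the whole margin, at each of two surface sites. That is unlikely. Within a 500 Å² contact, however, each substitution puts two charges into the dimer interface, plausibly costing several kcal/mol and weakening association a hundredfold or more.

Next, could the chemistry mislead us? Carbodiimide joins carboxylates to nearby amines, and we have removed neither. At an assumed 20 µM protein, the usual millimolar reagent is in excess over carboxylates, and both it and the sulfo-NHS esters outlast five minutes near neutral pH. A partner held in a dimer has an effective concentration of roughly millimolar or more, against micromolar for random encounters, so the short reaction favours real complexes. Saturation would tend to hide a difference between the proteins.

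Could the extra negative charge simply repel DNA? One charge away from the recognition helix might cost us up to a few-fold in affinity, so we should compare full titrations, with probe below the dissociation constant. But repulsion from DNA cannot explain poor crosslinking in its absence.

So if wild type gives a band near 16 kDa beside the 8 kDa monomer, and both mutants crosslink and bind poorly, we can reasonably say that the domain dimerizes in solution through the crystallographic patch, and that this contact supports operator binding. Matching circular dichroism spectra would be a useful confirmation of folding. We cannot infer that the free domain is mostly dimeric, since crosslinking accumulates transient pairs, and our conclusion applies to the isolated domain.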